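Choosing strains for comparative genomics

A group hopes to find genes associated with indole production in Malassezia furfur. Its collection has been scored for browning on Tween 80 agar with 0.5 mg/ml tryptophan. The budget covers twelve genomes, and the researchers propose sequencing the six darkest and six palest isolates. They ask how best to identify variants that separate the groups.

The groups need verifying before sequencing. Capable producers can remain pale on this agar, because colour depends on strain, carbon and inorganic sulfur besides nitrogen. Variants might therefore track nutritional preferences. Regrade the collection on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, then give pale candidates about ten days on a sulfate-containing glucose, salts and lipid medium. Admit an isolate to the low group only if it grows comparably, stays pale on both and is low by LC-MS. The frequency of mislabelling is unknown, so check every candidate.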